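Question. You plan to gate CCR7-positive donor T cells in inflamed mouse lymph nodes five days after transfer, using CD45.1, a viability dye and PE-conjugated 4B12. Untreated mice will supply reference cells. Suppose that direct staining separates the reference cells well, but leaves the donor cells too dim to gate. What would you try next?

Model answer. Detection rests on one site, in cells from unlike environments. An obstructed site gives little signal however plentiful the protein, as when a sugar chain screens HIV envelope protein from an antibody. Here chemokine from the inflamed node could be the obstruction, and receptor-bearing cells would be scored negative.

Bound CCL19 can mask surface CCR7 from 4B12, though labs report this inconsistently. I would check by staining paired aliquots from both groups, one mock-washed and one first exposed to ice-cold 0.2 M acetic acid with 0.5 M NaCl. I would pilot 15–60 seconds, neutralize at once and wash twice. Recovery of donor staining, with reference cells unharmed, would support masking. Otherwise I would investigate internalization or reduced synthesis.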